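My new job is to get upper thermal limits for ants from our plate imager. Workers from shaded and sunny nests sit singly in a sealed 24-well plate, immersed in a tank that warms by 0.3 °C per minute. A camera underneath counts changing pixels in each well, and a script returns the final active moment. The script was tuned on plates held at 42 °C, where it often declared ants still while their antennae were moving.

Counting pixels in wells has the same weakness as tracking insects in vials: anything above the noise cutoff counts as an animal. Missed antennal twitches pull the endpoint earlier, but one bubble sliding under the plate after coma overrides them. A cutoff chosen at steady temperature may not exclude what warming water produces. My working assumption is therefore that these limits are too high, by 1.5 °C for every five minutes of delay.

Support for that expectation is slim and comes from different equipment, so the deciding check is to score ramp footage myself for both nest types. I will subtract my values from the script's and test whether the difference is positive and whether it depends on nest type.

I also need a plate of dead ants taken through the full programme. Its highest 15-second total becomes the new cutoff, which I subtract from each live total, flooring at zero. Then I will replay any isolated signals that follow the main collapse in activity before accepting them as endpoints.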